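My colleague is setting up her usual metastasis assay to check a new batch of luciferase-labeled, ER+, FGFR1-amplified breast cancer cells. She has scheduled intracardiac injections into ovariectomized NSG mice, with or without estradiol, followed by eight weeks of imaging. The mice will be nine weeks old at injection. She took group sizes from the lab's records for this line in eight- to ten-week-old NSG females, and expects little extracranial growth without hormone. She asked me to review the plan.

The mice will be nine weeks old at injection and only about four months old at the last scan. Age is worth checking because a line's need for estradiol can change with its host. In animals older than a year, cells like these can produce substantial disease in body and brain without supplementation, even after ovariectomy. Records from young mice would then understate the burden, and she would need an aged pilot and plans for early systemic endpoints.

Her animals never approach that age. They match the records in age, strain and cell line, so those records are the right source for her group sizes, and expecting little extracranial growth without estradiol is reasonable. She needs neither an aged comparison group nor spare mice to cover deaths from old age.

She should proceed as written, with her normal welfare checks and humane endpoints. As usual, she should read head and body separately in both arms, since brain lesions can occur without estradiol in young mice too, and confirm the sites at necropsy.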